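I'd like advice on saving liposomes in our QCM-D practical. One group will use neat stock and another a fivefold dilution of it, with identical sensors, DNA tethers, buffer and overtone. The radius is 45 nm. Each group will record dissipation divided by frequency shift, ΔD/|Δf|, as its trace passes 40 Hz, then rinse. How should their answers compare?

Different concentrations make me ask whether you'll be dividing by different amounts bound. Where two signals grow at unequal rates, that alone changes their quotient. With tethered liposomes, |Δf| follows coverage while ΔD follows roughly coverage^0.85, so doubling the binding takes about 10% off the ratio.

But this needs a difference in coverage at the moment of reading, and both your groups read at 40 Hz. The same particles on the same tethers will then be equally crowded. The diluted sample simply takes longer to arrive.

The answers should therefore agree within ordinary scatter. Have both groups zero before injection, divide ΔD by 40 Hz at the agreed point, and compare the values directly.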